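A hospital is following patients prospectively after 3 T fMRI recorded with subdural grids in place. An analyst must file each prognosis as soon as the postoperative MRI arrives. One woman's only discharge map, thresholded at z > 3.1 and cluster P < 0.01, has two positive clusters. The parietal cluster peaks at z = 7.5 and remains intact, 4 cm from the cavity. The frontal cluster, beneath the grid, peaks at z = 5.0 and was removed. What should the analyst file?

**1. Is her map clear enough to use?**

Yes. The two leading peaks must give 0.0813·z1 + 0.6135·(z1 − z2) > 1, and hers give about 2.14.

**2. Does the surviving parietal peak forecast failure?**

No, the entry should read "indeterminate". A spared maximum suggests failure only when every significant cluster escapes resection. Grid contacts, like depth contacts, weaken nearby signal, so her frontal cluster could be the real focus despite its lower score. Good outcomes are common with this pattern, although it is not a proven good sign.

**3. How should the hospital eventually score its forecasts?**

After at least a year, it should compare maps whose maximum was removed with maps having no cluster removed, using Fisher's exact test on Engel I–II versus III–IV. Maps like hers are counted separately, as are those whose main cluster was clipped with its peak spared within 2 cm. Merging them in can make over a third of failure forecasts false. Since findings are sparse and vary among laboratories, the hospital should check the merged version too, and try other thresholds.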